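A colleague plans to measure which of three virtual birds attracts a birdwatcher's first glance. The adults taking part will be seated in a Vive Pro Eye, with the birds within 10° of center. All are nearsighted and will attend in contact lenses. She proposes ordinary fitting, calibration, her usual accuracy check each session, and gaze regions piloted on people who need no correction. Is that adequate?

Ordinary fitting and borrowed gaze regions can fall short when participants wear glasses. Frames, in informal experience, tend to fold the headset's rubber flaps over its illuminators, so a failed calibration calls for checking flaps and fog and retrying. Glasses also leave gaze less accurate and precise after calibration.

These birdwatchers, however, will wear contacts. They have no frames to catch the flaps, and they track about as well as the people on whom the regions were piloted. Her routine check covers the occasional poor session. She should go ahead as planned.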